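Calcium imaging through a cleared skull is meant to report a mouse's brain activity. But blood absorbs the light, and running can brighten the image without any calcium change, possibly by constricting vessels. The quick rise looks just like neurons responding.

Fluorescence is also used to follow crosslinking in gels of silk and tissue matrix. The matrix's native glow fades once the reagents are added, possibly by oxidation, and conceals part of the rise. Each measurement includes something from the material itself, varying in a way that a simple baseline misses.

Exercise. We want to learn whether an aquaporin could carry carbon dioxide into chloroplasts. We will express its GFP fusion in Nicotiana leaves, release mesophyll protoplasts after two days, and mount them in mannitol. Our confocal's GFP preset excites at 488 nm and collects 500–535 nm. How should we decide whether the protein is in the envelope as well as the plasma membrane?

Solution. The chloroplast is the interfering material here. As with the blood, its effect can resemble the hoped-for result, and we might invent a transport route. Those backgrounds vary in time, whereas this one varies in space, so we must identify the emitter at the rim itself.

At this preset, chloroplast autofluorescence can trace a green outline. Neither that shape nor the distance to chlorophyll's red peak excludes an artifact.

First image protoplasts without GFP at identical settings. Next compare green-channel lifetimes at the rim, the chloroplast interior and the labelled plasma membrane. Expect roughly 2–3 ns for GFP and usually less for background. Only if the rim is GFP should you use markers or immunogold to distinguish the envelope from neighbouring membranes.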